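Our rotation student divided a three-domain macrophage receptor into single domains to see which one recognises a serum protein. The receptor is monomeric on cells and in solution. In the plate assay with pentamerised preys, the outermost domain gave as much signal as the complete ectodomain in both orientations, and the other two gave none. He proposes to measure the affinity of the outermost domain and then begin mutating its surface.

His plan is sound. Plate negatives deserve particular suspicion when fragments come from a homodimer, because splitting may disrupt pairing and a binding domain can go undetected. In that situation, every fragment should be tested by surface plasmon resonance. This receptor is a monomer, so it has no dimer to lose, and one domain already reproduces the signal. He should confirm that hit alongside the complete ectodomain, using freshly gel-filtered monomeric partner. If the affinities are similar, he can assign the main site and start mutagenesis.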